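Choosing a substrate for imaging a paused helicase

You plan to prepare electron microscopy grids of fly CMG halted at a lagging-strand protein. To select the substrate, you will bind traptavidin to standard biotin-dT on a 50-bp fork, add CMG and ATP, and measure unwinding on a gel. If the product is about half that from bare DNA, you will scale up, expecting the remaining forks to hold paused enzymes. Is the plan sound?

Load CMG before adding traptavidin, and repeat the comparison before scaling up. Pre-bound traptavidin can halve unwinding through its presence during loading, so the remaining forks need not hold paused enzymes. They probably lack CMG, though they might carry it in an unproductive state.

Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Add traptavidin using saturating conditions from a pilot shift, then an equal volume of 5 mM ATP with excess biotin for 10 minutes at 30°C. Verify that as much DNA is roadblock-bound as in a reaction without free biotin.

Run bare and pre-coated forks alongside, and challenge coated duplex with biotin but no helicase. If you switch to streptavidin, add a PEG4 spacer, because biotin releases it from the standard attachment in duplex DNA.

If both orders inhibit, do a single-turnover time course and a melting assay before assuming a steric stall. If loading first restores unwinding with the roadblock retained, choose another substrate for the grids.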